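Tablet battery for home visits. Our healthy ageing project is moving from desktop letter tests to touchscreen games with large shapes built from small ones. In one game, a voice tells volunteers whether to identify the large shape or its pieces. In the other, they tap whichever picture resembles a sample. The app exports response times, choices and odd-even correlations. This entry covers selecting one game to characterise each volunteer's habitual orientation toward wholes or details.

1. Provisionally select the sample-matching game, even if its odd-even correlation is lower. Instructed-level bias tends to retest at only 0.3-0.4, probably because passing states affect the whole sitting. Undirected matching can approach 0.7, even when scored by speed.
2. Mix about 32 trials offering a match at each level with 32 offering one correct match. These supply two scores: mean choice (global +1, local −1) and median correct local minus global response time.
3. Correct each odd-even correlation h to R = 2h/(1+h), because it describes half a test. Do not treat R as an upper limit, since medians of eight responses or fewer leave it very uncertain.
4. Visit a pilot group twice. Evidence for timed matching is thin and comes from young adults, so your volunteers and tablets need their own check.
5. Calculate stability = retest r/√(R₁ × R₂), bootstrapping volunteers for intervals. This separates changes in people from trial noise.
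6. Lengthen a stable but noisy game. Replace a consistent but unstable one, because additional trials cannot stop people changing between visits.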